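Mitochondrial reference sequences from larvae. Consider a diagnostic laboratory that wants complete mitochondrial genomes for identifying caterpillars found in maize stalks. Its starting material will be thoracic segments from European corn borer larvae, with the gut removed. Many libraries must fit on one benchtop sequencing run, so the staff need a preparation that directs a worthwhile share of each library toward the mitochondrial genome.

Mitochondrial DNA can be enriched by centrifuging a homogenate at increasing forces, but the first pellet after debris removal can be the wrong one to harvest. In adult thoraces of this species, Ostrinia nubilalis, nuclear DNA is abundant in the 6,000 × g pellet. Its supernatant, spun at 13,000 × g, yields a mitochondrial-to-nuclear ratio hundreds of times as high, and about a quarter of the resulting reads are mitochondrial. Aim for that same late fraction in larvae. Because another tissue may call for other forces, retain all pellets while setting up the method.

Perform each centrifugation at 4 °C for 10 minutes.

1. Homogenize tissue roughly equal to three adult thoraces in 1 mL of cold buffer (0.32 M sucrose, 1 mM EDTA, 10 mM Tris-HCl, pH 7.8). Withdraw a small baseline sample.
2. Sediment the debris at 1,000 × g and share the supernatant between two tubes.
3. Centrifuge one tube at 6,000 × g and recover its supernatant.
4. Centrifuge that supernatant and the second tube at 13,000 × g.
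5. Purify and quantify DNA from the baseline sample, the intermediate pellet and both final pellets.
6. Measure a mitochondrial target and a single-copy nuclear target by qPCR.

For every sample, ΔCt = Ct(nuclear) − Ct(mitochondrial), and fold enrichment is E = 2^(ΔCt of pellet − ΔCt of homogenate). A gain of five cycles thus means 32-fold enrichment. Where unenriched DNA has a mitochondrial read fraction p, the library should reach approximately Ep/(1 − p + Ep), although it can come in somewhat lower.

The second tube is included because the intermediate spin sacrifices some mitochondrial DNA for a benefit that remains unproven. Omit that spin if it fails to raise the final ratio. If it raises the ratio but leaves too little DNA, try reducing its force first. If it raises the ratio with adequate yield, retain it and prepare the reference libraries from the 13,000 × g pellet that follows.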